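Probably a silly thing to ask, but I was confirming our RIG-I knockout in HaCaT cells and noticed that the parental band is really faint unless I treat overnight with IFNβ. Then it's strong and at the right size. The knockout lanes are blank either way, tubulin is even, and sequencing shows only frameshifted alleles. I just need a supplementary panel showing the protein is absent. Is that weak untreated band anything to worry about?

No, that is just what you'd expect. RIG-I is encoded by an interferon-stimulated gene, so it is low in resting HaCaT cells and rises strongly with IFNβ. Blank knockout lanes even after induction, together with even tubulin and only frameshifted alleles, make a convincing validation.

For the panel, show parental and knockout cells with and without IFNβ on the same blot, with tubulin and size markers. Give the dose, duration and antibody in the legend, and keep the uncropped image for the journal. If your existing blot has those four lanes, use it as it is.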